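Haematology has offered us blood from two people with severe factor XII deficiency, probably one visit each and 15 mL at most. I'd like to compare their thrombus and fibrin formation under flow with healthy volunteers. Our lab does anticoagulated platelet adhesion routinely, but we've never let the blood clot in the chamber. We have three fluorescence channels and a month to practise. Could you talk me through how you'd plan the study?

I'd spend the month making healthy blood clot reproducibly, and book the patients only once an FXIIa inhibitor clearly suppresses fibrin in a full 15 mL rehearsal.

Collect into 3.2% citrate, discarding the first 2 mL. Recalcify just before the inlet, using nine parts blood to one part buffer containing about 63 mM calcium chloride and 32 mM magnesium chloride. Two pumps and a Y connector work best, but recalcifying each aliquot immediately before its run will do. Label platelets, fibrin (with a specific antibody) and phosphatidylserine (with annexin V).

Use BSA-blocked coverslips with collagen, collagen plus kaolin, and collagen plus tissue factor. Keep these in separate channels, since thrombin travels downstream. Kaolin should show a clear defect, but treat tissue factor as a test surface too. At 1,000 s⁻¹, collagen alone barely clots, while a modest tissue factor coating (try 500 pM) can give ample fibrin that still partly needs factor XII. This varies between labs, so titrate it with and without inhibitor during practice. Run at 300 and 1,000 s⁻¹ and 37°C, imaging every 30 seconds for 12 minutes to measure fibrin onset and coverage.

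A 1 mm by 50 µm channel uses only about 0.1 or 0.3 mL per run at these rates, plus dead volume. Prioritise duplicates of the conditions most sensitive in rehearsal, then factor XII add-back at about 30 µg/mL. Leave corn trypsin inhibitor out of collection tubes, because it would mask the difference.

Run a control alongside each patient within two hours of collection, against a background of six to ten volunteers. Record blood counts and medication, freeze spare plasma, and report each patient individually.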